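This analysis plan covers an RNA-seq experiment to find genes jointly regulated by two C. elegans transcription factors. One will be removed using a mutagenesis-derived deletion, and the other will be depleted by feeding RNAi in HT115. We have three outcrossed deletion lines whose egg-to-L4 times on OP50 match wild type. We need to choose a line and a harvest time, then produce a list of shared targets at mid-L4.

Sequence only a line whose developmental timing matches an independent null on pure empty-vector HT115. Background mutations can survive outcrossing unnoticed on OP50 yet severely delay growth on HT115 without RNAi, as RB2355's copper-importer mutation does. Our target list could then reflect larval age or deficiency.

We will time all three lines, a fresh CRISPR deletion and wild type to mid-L4 on both foods, allowing at least five days. Cultures will start from bleached eggs, because even 1% OP50 can hide the delay. The matching line's HT115 timing will set the harvest.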